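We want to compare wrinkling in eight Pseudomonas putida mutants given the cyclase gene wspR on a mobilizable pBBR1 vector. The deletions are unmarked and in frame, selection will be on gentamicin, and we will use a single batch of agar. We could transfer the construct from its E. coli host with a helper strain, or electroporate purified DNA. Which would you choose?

Most reviewers would ask about polar effects on downstream genes, but your in-frame deletions largely answer that. I am more interested in the assumption that every strain receives the same working construct. An antibiotic lets through any version that still confers resistance, so differences among the delivered copies can be mistaken for differences among their hosts.

There is a reason to wonder here. With another cyclase gene, rup4959, pBBR1 plasmids reportedly become rearranged when electroporated into P. putida, yet arrive intact by conjugation. That observation is unexplained and comes from one laboratory, so it may not extend to wspR. If it does, some clones will be smooth for want of cyclase activity, and you will blame their deletions.

Choose the transfer from E. coli, as a cheap precaution. Pool 0.75 mL each of donor, recipient and pRK600 helper, rinse, and spot in 50 µL LB on a filter on LB agar. After a night at 30°C, select on gentamicin with 100 µg/mL nitrofurantoin. Streak at least 50 exconjugants per strain and read them at 48 hours. Wherever they are smooth, check the recovered plasmid against the original, cure the strain and repeat the mating, scoring another 50 before you move on to complementation.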